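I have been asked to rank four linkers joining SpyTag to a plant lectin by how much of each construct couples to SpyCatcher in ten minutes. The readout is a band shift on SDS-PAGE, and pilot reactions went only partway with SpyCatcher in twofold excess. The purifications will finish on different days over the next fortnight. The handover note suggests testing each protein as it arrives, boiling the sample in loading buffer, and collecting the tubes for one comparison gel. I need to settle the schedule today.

I should run each sample straight after heating it, with its own equally loaded unreacted control, or react all four together once the last protein arrives. Boiled samples would still hold both partners, and coupling can apparently continue in SDS, perhaps through SpyCatcher refolding. My first linker could then win simply because its tube waited longest. The evidence is limited, so I cannot calculate that effect away. If I must store tubes, I will first check that a stored aliquot matches one run immediately and that separately denatured partners form negligible conjugate when stored together.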